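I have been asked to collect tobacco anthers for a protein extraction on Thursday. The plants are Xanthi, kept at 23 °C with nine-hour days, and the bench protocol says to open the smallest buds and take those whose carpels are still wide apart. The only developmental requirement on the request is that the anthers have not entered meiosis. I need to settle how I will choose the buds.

My first thought is whether open carpels can occur on both sides of the event that matters. They can for tapetum formation, because closure is slow and the inner tapetum appears about two days before the tips fuse. If the request were for anthers without a tapetum, I would need sections.

The boundary here is meiosis, though. In this cultivar under these conditions, it comes roughly three days after the carpels fuse, and longer after they were wide apart. Some of my anthers will have an inner tapetum and some may not, but both kinds meet the request.

I will therefore follow the bench protocol. I will open each bud under the dissecting microscope, confirm an obvious gap between the carpel tips, remove the anthers and freeze them promptly. Any bud too damaged to show the gap will be left out. The tubes will be labeled as premeiotic anthers from buds with open carpels, with the cultivar and growing conditions noted. This harvest needs no age calibration.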